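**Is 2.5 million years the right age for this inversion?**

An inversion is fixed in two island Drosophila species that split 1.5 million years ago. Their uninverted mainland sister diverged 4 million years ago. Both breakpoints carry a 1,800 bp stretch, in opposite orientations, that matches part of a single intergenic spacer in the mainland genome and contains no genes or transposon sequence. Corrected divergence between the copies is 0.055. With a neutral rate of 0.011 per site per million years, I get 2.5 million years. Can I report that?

**Best answer**

The standard approach equates the age of the breakpoint copies with the age of the inversion, and its weakness is that the copies sometimes come first. When a chromosome breaks between established tandem genes, the inversion leaves one at either end, already carrying their accumulated differences. You would suspect this with two complete genes, particularly from a tandem family, or with adjacent copies in a close uninverted species. Divergence would then provide only a rough upper limit.

Your repeat, however, is a gene-free piece of a spacer that occurs once in the sister species. There is no gene pair here for the inversion to have separated, and an arbitrary patch of local DNA is what filling in staggered breaks produces. It also isn't a transposon, which would have its own history.

So yes, use T = K/(2r) = 0.055/0.022 = 2.5 million years. The distribution of carriers independently places the event between 1.5 and 4 million years ago, in agreement. Report the estimate with that interval, describe the repeat, and include uncertainty from both the alignment's length and the approximate rate.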